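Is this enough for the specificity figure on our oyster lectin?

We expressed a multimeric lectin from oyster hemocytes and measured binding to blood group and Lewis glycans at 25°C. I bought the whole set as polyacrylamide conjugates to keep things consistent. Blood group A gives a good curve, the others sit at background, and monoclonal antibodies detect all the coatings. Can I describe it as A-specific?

A plate assay measures binding to a glycan as presented by its carrier. Spacer, core sugars, density and adsorption can all matter, so a real ligand may be blank on one carrier and bind on another. Your antibodies establish that the sugars are there, but the lectin may need them displayed differently. For now, your negatives are unresolved.

1. Most importantly, get each candidate on human serum albumin as well as polyacrylamide, along with both glycan-free carriers. Flag anything sold in just one form.
2. Write down each product's complete structure, spacer and loading. Choose versions with the precursor chain where possible, since a shortened epitope can fail.
3. Coat the two forms in parallel at about 10 µg/ml, verify coating and titrate the lectin. Subtract the corresponding bare carrier, and rank glycans only within a carrier.
4. Do this at both 25°C and 4°C, because cold can reveal weak binding.
5. Try natural material, such as phenotyped secretor and nonsecretor saliva. It contains many glycans, so agreement supports an assignment without proving it.
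6. Confirm hits by preincubating the lectin with soluble conjugate, starting near 400 µg/ml, alongside a non-binding conjugate. Alternatively, remove the key sugar enzymatically and verify that it is gone. Be aware that A can shield the underlying H fucose from fucosidase.

Count a reproducible, specific signal on either carrier as binding, and state the carrier and temperature. If the carriers disagree, show both without averaging and call the binding presentation-dependent. Reserve "no detectable binding" for failure on both carriers at both temperatures with working controls. A negative that the saliva contradicts stays unresolved.

Direct evidence for carrier dependence is slim, and it does not establish how common this is or that albumin is better. Your paired wells will show whether it affects this lectin.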